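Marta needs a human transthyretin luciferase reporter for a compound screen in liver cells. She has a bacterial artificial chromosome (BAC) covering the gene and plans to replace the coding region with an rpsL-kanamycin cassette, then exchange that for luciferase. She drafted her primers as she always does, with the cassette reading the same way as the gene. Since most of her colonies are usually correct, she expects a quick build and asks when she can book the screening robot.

Reverse the cassette before ordering primers, and book the robot once the intermediate survives regrowth with its digest intact. Although the cassette has its own promoter and is later removed, the BAC carrying it must propagate in E. coli, and orientation can decide whether it does. At human transthyretin, the gene's direction fails to give stable intermediates while the opposite direction works, so Marta's usual efficiency is no guide. Luciferase must still face the gene's way. The evidence covers only this locus, so at untested ones she should build both orientations.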